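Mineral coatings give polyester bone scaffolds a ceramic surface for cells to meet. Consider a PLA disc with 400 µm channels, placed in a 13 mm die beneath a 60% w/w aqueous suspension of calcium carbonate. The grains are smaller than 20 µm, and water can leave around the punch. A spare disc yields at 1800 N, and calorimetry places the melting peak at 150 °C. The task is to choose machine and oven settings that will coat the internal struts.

The customary choice is to approach a safe load at 1–5 mm/min, as in a compression test, but this leaves little coating. A stroke lasting minutes probably lets the suspension lose water and stiffen before it enters the channels, however wide they are. Reaching the load therefore does not demonstrate filling.

Instead, drive the punch at 100–200 mm/min under displacement control directly to a force below yield, here about 1300 N, or roughly 10 MPa over the bore. The stroke then takes seconds, and going faster is unlikely to help. Rehearse on a spare, correcting any overshoot with an earlier stop trigger at the same speed.

Heat the disc in its supporting powder at 155 °C for 45 minutes, cool it, sonicate it in water for 30 minutes, and dry it. Mass gained divided by final mass should be roughly 6–8%. Cut a disc open to verify that its centre is coated.

The speed effect rests on preliminary evidence from one system. With a different die or suspension, vary speed alone and work where mass gain levels off.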